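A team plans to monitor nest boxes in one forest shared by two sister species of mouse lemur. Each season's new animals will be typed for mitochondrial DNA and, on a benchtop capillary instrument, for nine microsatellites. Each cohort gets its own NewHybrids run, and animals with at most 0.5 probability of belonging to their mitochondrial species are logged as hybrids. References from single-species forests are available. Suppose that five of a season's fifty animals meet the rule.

**1. Do these five show that the species interbreed?**

No. With this many loci and this cutoff, NewHybrids can misclassify around one pure mouse lemur in ten, so fifty pure animals could yield five calls. The rate is not fixed, which means that the team must estimate its own and cannot simply subtract a tenth.

**2. How should the team test the calls?**

It should simulate pure, F1, F2 and backcross animals from the single-species references and score them by the monitoring rule. It should also reanalyze the cohort with the references and with other seasons, since most calls can be lost when the company changes. Hybridization is supported when pure simulations are rarely flagged, hybrid simulations are recovered, and real calls remain far more frequent than false ones across runs.

**3. Would agreement from Structure settle the matter instead?**

No. Structure can show false admixture too, particularly when a shared forest is analyzed alone. Thousands of SNPs do distinguish pure animals from recent hybrids. Unless the panel passes the test above, log the five as putative and send them for SNP genotyping with pure references of both species.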